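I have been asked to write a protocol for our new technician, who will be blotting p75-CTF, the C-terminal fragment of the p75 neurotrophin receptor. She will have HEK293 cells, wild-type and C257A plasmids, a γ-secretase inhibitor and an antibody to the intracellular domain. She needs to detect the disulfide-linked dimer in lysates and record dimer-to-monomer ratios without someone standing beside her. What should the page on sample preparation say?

My instinct is to write "omit reductant" and move on, since the dimer depends on a disulfide at Cys257. That could leave her stranded. Without reductant, p75-CTF from cell lysates can run as a heavy smear with little monomer, and she might conclude that her cells contain hardly any. Sample buffer with 1% β-mercaptoethanol appears to clear the smear while retaining dimer, so that has to be prominent on the page.

These are the steps I will give her.

1. Inhibit γ-secretase overnight so that dimer accumulates. Include C257A, which lacks the dimer band.
2. If reductant-free samples run cleanly, keep that buffer. If they smear, start with 1% β-mercaptoethanol.
3. Check the change on one wild-type lysate. Take two equal aliquots, prepare them in SDS sample buffer at 0% and 1% final β-mercaptoethanol, and heat them identically.
4. Run both on one gel, several lanes apart, because reductant diffuses. When a reduced sample is needed, use 5% and keep it well away too.
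5. Look for less smear at 1% with no weakening of the dimer near 50 kDa.
6. Compare ratios only among samples prepared identically, and write the final reductant concentration beside every result.

I must explain why she cannot skip the paired aliquots. The 1% figure is a starting point, as it isn't established whether it refers to the buffer before or after mixing with lysate. There may be little room for error, given that 2× buffer containing 2% is also used to reduce immunoprecipitates.

She should also understand that passing the check makes the condition usable without showing that every dimer survived, so her ratios are relative.

The line at the top of her page will read: "If p75-CTF smears, run 1% against 0%, and when the smear lessens and the dimer holds, prepare the whole experiment at 1%."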